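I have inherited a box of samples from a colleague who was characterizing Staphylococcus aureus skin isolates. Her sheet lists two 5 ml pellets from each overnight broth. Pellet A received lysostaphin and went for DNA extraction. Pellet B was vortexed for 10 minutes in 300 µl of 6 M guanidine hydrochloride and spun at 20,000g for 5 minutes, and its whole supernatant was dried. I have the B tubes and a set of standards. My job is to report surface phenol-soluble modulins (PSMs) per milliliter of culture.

Samples like these arise when a solvent lifts peptides off bacteria and a spin removes the solids, so whatever sediments goes unmeasured. That becomes a problem if the cells are digested first. A cleared lysostaphin and CHAPS extract gives less PSM than a wash of whole cells, perhaps because the peptides cling to spilled proteins or lipids.

Did that happen to my tubes? The enzyme went only into pellet A. Pellet B met the guanidine undigested, which is the right way to collect the surface pool. I have no lysis loss to investigate and no reason to regrow anything, so I can finish the routine.

I will take up each residue in 1 ml of 40% acetonitrile, centrifuge, and dry 800 µl of the liquid. That gets redissolved in 300 µl of water and clarified, and 100 µl goes onto the HPLC.

I need the polymeric reversed-phase column, a flow of 1 ml/min, 0.1% trifluoroacetic acid in the solvents, and the detector at 215 nm. The program stays at 50% acetonitrile for about 32 minutes to resolve PSMα1 from δ-toxin, then climbs to 90% in 18 minutes.

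Each peak gets its own curve from the corresponding N-formylated standard. One injection represents 5 ml × 0.8 × 1/3, or 1.33 ml of culture, so I will divide each measured mass by 1.33 ml.

I will head the results column "extractable surface PSM". These numbers do not describe the inside of the cells, and they leave out the medium, where most recovered PSM usually sits. I was asked only about the surface, though, and the B tubes will answer that as they are. I can book the instrument.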